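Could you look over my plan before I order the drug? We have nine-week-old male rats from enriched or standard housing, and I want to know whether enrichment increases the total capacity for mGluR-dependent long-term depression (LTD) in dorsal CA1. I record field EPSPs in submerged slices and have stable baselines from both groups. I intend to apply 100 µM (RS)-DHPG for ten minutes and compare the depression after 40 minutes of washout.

A quick comparison at 100 µM could mistake greater drug sensitivity for greater capacity. The dorsal EC50 is roughly 120 µM, so you would see only about half the available LTD, on the steep part of the curve.

Order enough to test vehicle, 10, 30, 100, 300, 1,000 and 3,000 µM in separate slices from each group. If you can afford only one concentration, choose 1 mM, about 3.7 mg per 20 mL. Dissolve it freshly in saline and check the pH.

Keep slice origin and cutting identical. Before treatment and after washout, regress EPSP slope on fibre volley amplitude across stimulus strengths, then calculate LTD (%) = 100 × (1 − gradient after / gradient before).

Fit LTD = maximum × C^h / (EC50^h + C^h), with concentration C and a free Hill slope h. Compare maxima and EC50 values separately using extra sum-of-squares F tests.

These concentrations rest on limited evidence, so claim a maximum only if 1 and 3 mM agree and the plateau is well constrained. Millimolar selectivity is untested, so confirm stable volleys and blockade by combined mGlu1 and mGlu5 antagonists.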